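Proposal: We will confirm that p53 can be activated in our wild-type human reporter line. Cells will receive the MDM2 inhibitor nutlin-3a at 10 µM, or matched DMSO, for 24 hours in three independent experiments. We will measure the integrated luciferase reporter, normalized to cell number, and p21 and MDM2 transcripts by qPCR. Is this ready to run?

Review: Growth arrest could leave fewer cells in treated wells, but your normalization covers that. A subtler question is whether two transcriptional assays could be misled together, as happens when one disturbance reaches both a test and its confirmation. Histone-evicting intercalators such as doxorubicin can activate these reporters without p53, and at least one induces endogenous targets too. Evidence across labs is mixed, so those drugs need checking with matched knockouts and an etoposide control.

That route, however, requires a compound that disrupts nucleosomes. Nutlin-3a is not an intercalator. It occupies the pocket through which MDM2 binds p53, sparing p53 from destruction. Run the plan as written, and read a joint rise in reporter and transcripts as p53 activation.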